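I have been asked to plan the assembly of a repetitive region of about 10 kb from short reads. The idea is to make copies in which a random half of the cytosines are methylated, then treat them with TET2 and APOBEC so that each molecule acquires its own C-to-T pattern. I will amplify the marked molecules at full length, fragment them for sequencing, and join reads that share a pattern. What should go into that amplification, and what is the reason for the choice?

My instinct is to use ordinary dNTPs, since the pattern is fixed once conversion is over. But converted templates this long amplify poorly or not at all that way, and they amplify efficiently when the PCR contains 5-methyl-dCTP. So I need that nucleotide twice, first to create the pattern and again after conversion. Otherwise I could face an empty lane and wrongly blame damaged DNA.

I can't give a mechanism, because nobody knows why it helps. The evidence is a passing observation at one human locus, and neither the size of the gain nor whether a better-tuned ordinary PCR could match it is established. I do know why the marks survive: methylcytosine pairs with G just as cytosine does.

I'll use nested primers at sites that largely resist conversion on one strand, with a long-range polymerase that reads uracil and accepts the modified nucleotide. I'll split one converted sample between standard dNTPs and a mixture with equal parts dCTP and 5-methyl-dCTP, a ratio that is only a first try. Total cytosine nucleotide, magnesium and cycling will match. If the gel shows more full-length product with the additive, it stays in my protocol.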